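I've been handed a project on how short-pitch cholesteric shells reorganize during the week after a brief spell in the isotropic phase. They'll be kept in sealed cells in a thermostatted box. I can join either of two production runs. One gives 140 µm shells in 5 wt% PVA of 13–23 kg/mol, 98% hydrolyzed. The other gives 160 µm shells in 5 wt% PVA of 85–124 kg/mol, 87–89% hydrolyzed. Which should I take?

A week invites worries about evaporation, but the cells are sealed. The unusual demand is that my observations begin only after the coated material has gone into another phase and come back. Stabilizers tend to be ranked by how well they protect a freshly made interface, and that ranking needn't hold when the liquid changes its structure.

By the ordinary ranking I'd choose the second run, with its longer chains and more surface-active polymer. Yet the acetate groups that make it surface-active may be a liability. The suggestion, still untested, is that they dissolve into the isotropic liquid and are forced out by returning order, leaving unprotected spots. My week of observations could end in its first minute.

What is known, qualitatively and for one family of mixtures, is that shells with 5 wt% of 80–89% hydrolyzed PVA break within seconds of cooling back to cholesteric. Longer chains don't save them, whereas the 98% grade does, even with short chains. The small difference in diameter gives me no reason to take that risk.

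I'll join the first run, making sure that the 98% grade goes into both aqueous phases and is fully dissolved at 90–95 °C. It largely removes the anchoring change near clearing, so on heating I expect at most a few focal conic domains on the thin side. Before committing the batch, I'll take a counted sample up to clearing at 0.3 K/min, complete the hold, film the cooling and count again. If shells still break, I'll try 99+% hydrolysis before touching the ramp.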